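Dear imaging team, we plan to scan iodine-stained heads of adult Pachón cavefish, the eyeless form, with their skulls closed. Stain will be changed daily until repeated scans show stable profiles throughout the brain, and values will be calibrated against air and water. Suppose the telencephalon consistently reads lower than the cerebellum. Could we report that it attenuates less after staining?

Incomplete penetration is the usual objection, but staining until the profiles stop changing answers that.

You are also comparing regions with different neighbours, which matters when a neighbour is dense enough to filter the beam and darken the reconstruction nearby. In most fish, iodine makes the lenses into just such objects, so a dim forebrain could be a beam-hardening artefact. That is why we ordinarily extract both through small cuts at the corneal margin before staining, sparing the eye cups.

That artefact needs lenses, however, and in your fish they degenerate early in development. The adults have none to collect iodine.

You could therefore report lower attenuation under this staining protocol, though that alone wouldn't identify a difference in tissue composition. Send the heads undissected, with their skulls closed, and keep the daily changes and calibration as planned.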